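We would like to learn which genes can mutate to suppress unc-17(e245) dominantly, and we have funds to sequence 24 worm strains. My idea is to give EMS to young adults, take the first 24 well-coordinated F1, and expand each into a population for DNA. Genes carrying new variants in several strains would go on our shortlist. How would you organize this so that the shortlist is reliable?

Your shortlist depends on each sequenced population carrying a suppressor, and under this plan most would not. When young adults receive EMS, most fertile F1 that look suppressed fail to transmit the trait, probably because they are mosaics with nonmutant germlines. Their descendants would still carry other EMS variants, so you would pay for long lists of irrelevant changes. Treat L1 to L3 larvae instead, since their candidates nearly always transmit.

Begin by freezing the starting strain and saving some for DNA. Bleach gravid adults from that stock, hatch the eggs overnight in M9, and feed the arrested larvae until about L2. Give them 0.05 M EMS for 4 hours in a fume hood, and wash them thoroughly.

Distribute the parents over many more plates than the number of strains you need, and number the plates. Candidates on one plate are often siblings. Sequencing two of them could make a single event look like repeated hits in a gene, along with every unrelated variant they share.

Pick coordinated F1 onto individual plates, noting their origins, and score their F2 before growing anything for DNA. Drop those with no suppressed offspring. A brood that is about three-quarters suppressed indicates a heterozygous parent, so single several movers and keep one whose progeny all move well. The few candidates that give only suppressed F2 are homozygous already.

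Choose one true-breeding line from each of 23 source plates, repeating the larval mutagenesis if you need more, and use the last sequencing slot for the starting strain. Subtract its variants from all the others, and rank genes by how many independent lines carry a new protein-altering or splice-site change. Take the top genes forward to crosses that test whether those variants segregate with suppression.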